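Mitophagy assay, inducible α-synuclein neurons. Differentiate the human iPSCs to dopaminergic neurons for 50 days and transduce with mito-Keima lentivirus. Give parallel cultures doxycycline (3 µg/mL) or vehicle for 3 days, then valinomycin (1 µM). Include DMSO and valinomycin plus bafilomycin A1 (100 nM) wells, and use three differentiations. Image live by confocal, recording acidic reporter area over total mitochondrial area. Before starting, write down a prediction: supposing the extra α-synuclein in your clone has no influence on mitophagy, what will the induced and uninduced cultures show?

With α-synuclein assumed inert, we have one remaining difference, doxycycline itself. Inducible expression and mitophagy assays were largely developed in dividing, glycolytic cell lines that tolerate mitochondrial insults. Our neurons depend more on respiration, and doxycycline at this dose can partly inhibit mitochondrial translation.

How much would that matter? It would have to damage mitochondria enough in three days to change their delivery to lysosomes. Our neurons aren't diluting their long-lived respiratory complexes by division, so depletion should be modest. Valinomycin also collapses the potential directly by carrying potassium, largely overriding small respiratory differences. Doxycycline on neurons lacking the inducible construct would check this, but a large effect is unlikely.

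The familiar strong response also often relies on overexpressed parkin. We have only endogenous parkin, so we expect a slower, smaller response, equally in both arms. Keima accumulates in lysosomes, so roughly a day of treatment should make it measurable.

We predict essentially matching induced and uninduced cultures: a low acidic fraction in DMSO, a similar rise with valinomycin, and a fall to baseline or below with bafilomycin, which neutralises the lysosomes.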